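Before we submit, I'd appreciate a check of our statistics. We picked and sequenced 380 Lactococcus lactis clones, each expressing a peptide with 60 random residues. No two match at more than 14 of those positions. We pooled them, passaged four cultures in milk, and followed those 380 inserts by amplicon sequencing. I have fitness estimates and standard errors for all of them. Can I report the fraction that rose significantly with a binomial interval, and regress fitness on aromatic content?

Yes, go ahead. The thing that can undermine this calculation is hidden kinship among inserts. When propagation or library construction produces variants a residue or two apart, one original peptide gets counted many times, and the analysis has to use families instead. But your most similar pair still differs at 46 or more of 60 positions. Unrelated peptides of that length differ at about 56 on average, and among so many pairs, a few in the upper forties are expected. Every family in your collection would have just one member, so grouping would change nothing.

Divide the number of significant risers by 380 and give a binomial interval, such as the Wilson interval, using that same total. Fit fitness against aromatic content with one row per peptide, weighting each by 1/SE². You need no family term.

In the paper, explain that rising means outgrowing the pool average, which a harmless peptide can do. Also state that the fraction describes clones you could recover, since strongly harmful inserts may never have formed colonies.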